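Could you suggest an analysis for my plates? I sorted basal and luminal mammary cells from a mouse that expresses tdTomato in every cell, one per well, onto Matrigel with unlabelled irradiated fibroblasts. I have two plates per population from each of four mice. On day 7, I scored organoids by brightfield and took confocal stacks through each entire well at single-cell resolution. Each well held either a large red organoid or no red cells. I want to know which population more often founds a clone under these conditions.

You can use your brightfield scores as they stand. Organoid counts mislead when one population makes clones too small to see, so that productive wells are recorded as empty. The remedy then is to replate every well into a colony assay. Your stacks would have revealed even one remaining donor cell, however, and the wells without organoids had none. There are no overlooked clones for replating to recover.

I would proceed as follows.

1. For each mouse and population, divide the number of wells with an organoid by the number seeded.
2. Subtract the luminal frequency from the basal frequency within each mouse.
3. Report the mean of the four differences with a confidence interval, and plot the pairs. The mice are your biological replicates, so pool the duplicate plates within each animal.
4. If growth also interests you, present organoid sizes as a separate result.

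Describe the outcome as clone-forming frequency in this culture system. Culture can awaken potential that cells were not using in the gland, and calling the founders stem cells would require transplantation.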